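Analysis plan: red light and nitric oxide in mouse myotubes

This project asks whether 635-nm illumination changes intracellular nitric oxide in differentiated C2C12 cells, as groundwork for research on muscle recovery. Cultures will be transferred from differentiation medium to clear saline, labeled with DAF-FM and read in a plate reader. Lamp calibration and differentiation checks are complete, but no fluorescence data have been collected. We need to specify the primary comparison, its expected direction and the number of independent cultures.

Effects will be estimated separately for each exposure fuel and never pooled, because substrate can abolish or invert the response. Our planning assumptions are roughly +15% with pyruvate, zero without substrate and −20% with succinate. These derive from one retinal line, wavelength and probe, and may not transfer to muscle.

The primary condition will be DPBS with 8 mM sodium pyruvate and 5 µM DAF-FM diacetate at 37°C, illuminated at 0.8 mW/cm² for 60 minutes. A pilot will compare pyruvate, no substrate and glucose, whose equivalence is unknown, each with same-plate foil-covered shams. Predicted direction and sample size will come from the matching pilot buffer.

Readings will begin immediately after exposure and continue for six hours. We will report 100 × (exposed − sham)/sham, raw fluorescence to reveal low baselines, and slopes to estimate production rates. A nitric oxide scavenger and illuminated cell-free dye will test specificity.

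Any null or negative response with dim shams will be retested with pyruvate before the dose changes. Subsequent dose comparisons will hold irradiance fixed.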